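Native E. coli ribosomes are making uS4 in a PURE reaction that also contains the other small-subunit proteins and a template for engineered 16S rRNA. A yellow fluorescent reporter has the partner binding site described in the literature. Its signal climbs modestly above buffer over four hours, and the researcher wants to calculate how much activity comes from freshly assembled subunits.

Crediting everything to assembly would count native translation too. Above background, F = E + LW, where E is new-subunit output, W is native output from a normal reporter, and L is leak. With native ribosomes alone, E = 0, so L = F/W. Measure this first, since labs' findings range from undetectable to about 10%.

If there is leak, try complementing both the standard strong Shine–Dalgarno sequence and its 16S partner, then remeasure. Native output can fall to background (about 2% of normal), sharpening discrimination. New subunits reading other messages add no fluorescence, so only LW must vanish.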